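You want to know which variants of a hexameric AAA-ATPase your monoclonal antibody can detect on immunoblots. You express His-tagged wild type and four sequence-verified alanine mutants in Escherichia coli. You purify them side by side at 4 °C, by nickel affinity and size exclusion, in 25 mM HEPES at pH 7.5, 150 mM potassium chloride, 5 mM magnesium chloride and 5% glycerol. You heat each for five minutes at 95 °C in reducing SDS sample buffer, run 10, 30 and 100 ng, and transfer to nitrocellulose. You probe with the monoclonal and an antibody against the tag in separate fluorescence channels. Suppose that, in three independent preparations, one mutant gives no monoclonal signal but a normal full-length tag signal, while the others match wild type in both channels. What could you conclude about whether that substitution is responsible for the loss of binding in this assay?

A blank monoclonal channel only tells me about binding if the protein reached the membrane. Here the tag gives a normal full-length band in the same lane, which rules out poor expression, underloading and failed transfer. The other proteins show that the monoclonal works, and separate fluorescence channels let me read the two signals independently. With three preparations giving the same pattern, a bubble or a single tube mix-up is not a credible explanation.

Could the mutant differ in some way besides its substitution? Its sequence is verified, and it was made in the same host and purified alongside the others. Substantial proteolysis would shift the band or remove the tag. Clipping a few residues from the untagged end might escape notice, but it would have to remove the epitope from nearly every molecule, in this mutant alone, three times over. I think that is remote, and it would itself be a consequence of the substitution.

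An alanine change in an AAA-ATPase can disturb nucleotide binding or hexamer assembly, and the purification buffer contains no nucleotide to stabilise the ring. That would concern me in a native binding assay. These samples, however, have all been heated to 95 °C in reducing SDS, so earlier differences in assembly or folding should be essentially erased.

The loading series also gives me a sense of scale. If wild type is visible at 10 ng and the mutant is invisible at 100 ng, the response has fallen by roughly tenfold or more, although weak binding could remain below detection. The other three mutants show that the antibody tolerates alanine changes elsewhere. The simplest explanation is that this residue is an important part of a linear epitope, though the blot cannot distinguish direct contact from an effect on local structure on the membrane.

I would conclude, with high confidence and without further controls, that the substitution is responsible for the loss of detectable binding in this assay. I would use the monoclonal for immunoblots of wild type and the other three mutants.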